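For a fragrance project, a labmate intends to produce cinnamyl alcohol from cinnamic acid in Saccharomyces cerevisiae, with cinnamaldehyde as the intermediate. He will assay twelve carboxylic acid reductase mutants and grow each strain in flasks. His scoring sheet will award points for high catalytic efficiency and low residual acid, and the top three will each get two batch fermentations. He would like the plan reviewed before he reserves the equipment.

A quick total from that sheet could put his best producer last, because both scores punish slowness. The reductase variant MAP1040 M296E would score badly, having about one tenth of wild-type efficiency and incomplete flask conversion. Nevertheless, in batch fermentation it takes pentanediol-producing Corynebacterium glutamicum to twice the cell density and around 1.5 times the titer. Slower formation of a toxic aldehyde is the likely reason. Cinnamaldehyde is reactive too, which makes a slow candidate a sensible precaution in yeast, though no sure winner.

The same six vessels can tell him which direction to pursue. He should assign two to wild type, two to wild type driven by a weaker promoter, and two to a low-efficiency mutant whose flask titer falls within wild-type variation. Each needs repeated sampling for alcohol, acid, biomass and chemically trapped cinnamaldehyde.

If both lower-activity strains lead, he should next try mutants of widely differing speeds and confirm the best in fed-batch. If neither does, he should favor speed and inspect the downstream reduction. He should make the reservation with this revised lineup.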